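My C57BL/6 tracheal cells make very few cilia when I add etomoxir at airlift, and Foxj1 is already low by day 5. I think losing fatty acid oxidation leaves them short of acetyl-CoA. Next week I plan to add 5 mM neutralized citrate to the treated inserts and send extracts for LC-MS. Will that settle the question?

Neutralized citrate or acetate at 5 mM can itself block airway differentiation, perhaps by dampening fatty acid oxidation, so rescue may fail even when acetyl-CoA rises. Postpone the LC-MS and score citrate alone alongside vehicle, etomoxir and both. If citrate suppresses Foxj1, seek a harmless dose and repeat.

Separately, omit etomoxir and inhibit SLC25A1 or ATP citrate lyase to restrict cytosolic acetyl-CoA. This can reduce ciliation, but reports are mixed, so test your cultures. Before trusting unchanged ciliation, confirm that histone acetylation dropped and try knockdown or BMS-303141.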